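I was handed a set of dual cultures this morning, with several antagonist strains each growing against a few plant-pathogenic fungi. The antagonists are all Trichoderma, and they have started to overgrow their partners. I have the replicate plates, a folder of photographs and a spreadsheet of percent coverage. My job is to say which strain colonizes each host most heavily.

What I need is the amount of Trichoderma in each colony. The spreadsheet gives only area, which misses thicker growth and hyphae running underneath along the agar. A plug could miss those too, so I will harvest everything within each pathogen's outline, bottom layer included. I will weigh and homogenize it, extract a weighed portion, and run absolute qPCR against known standards, using Trichoderma-specific primers whose target has equal copy number across strains. After scaling for dilution and the fractions extracted and assayed, I can compare log10 copies per colony within each host.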